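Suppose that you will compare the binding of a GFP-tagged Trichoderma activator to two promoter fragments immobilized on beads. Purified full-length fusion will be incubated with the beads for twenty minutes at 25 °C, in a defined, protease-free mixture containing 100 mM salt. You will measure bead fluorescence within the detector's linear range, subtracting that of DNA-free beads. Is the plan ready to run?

Model answer: The amount of a protein is being inferred from a durable marker, which can mislead whenever marker and source part company. Antibody released by one plasma cell, for example, can stick to a neighbour's capture particle and make a non-secretor look productive.

For a fusion protein, that separation requires cleavage. In the living fungus, proteases can destroy an activator while its GFP keeps the nuclei bright, disguising the loss.

This mixture, however, starts with intact protein and contains no protease, and peptide bonds do not break appreciably by themselves in twenty mild minutes. Each fluorescent tag therefore still has its activator attached. The plan is ready. Incubate, subtract the bead background, and compare fluorescence as a measure of bound fusion.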